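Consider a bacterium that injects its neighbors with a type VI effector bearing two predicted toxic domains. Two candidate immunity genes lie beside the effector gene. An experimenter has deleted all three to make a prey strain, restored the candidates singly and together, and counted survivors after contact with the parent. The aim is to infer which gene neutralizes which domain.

Most people would first read the assignments from which genes rescue this prey. To see what that misses, approximate the loss in log survivors as

L = s₁k₁(1 − p₁) + s₂k₂(1 − p₂) + B.

Here k is a domain's delivered activity, s is prey susceptibility, p is protection from zero to one, and B is killing by other effectors.

Deleting immunity sets p to zero but does not make s positive. If kin have s₂ = 0, neither k₂ nor p₂ affects the counts. A working pair vanishes, and secretion checks or catalytic mutants cannot recover it.

We therefore need a second species, screened for susceptibility by expressing each domain in its target compartment. Foreign prey, however, can make B overwhelming. Remove all the attacker's antibacterial effectors, confirming Hcp secretion and background-level killing.

Now isolate each term by restoring a secreted single-domain truncation, alongside empty-vector and full-effector controls. Challenge both species carrying neither, either or both immunity genes, and compare within species. Rescue by only one gene assigns the pair. How often kin resist is unknown, and no killing in either species calls for other prey or conditions.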